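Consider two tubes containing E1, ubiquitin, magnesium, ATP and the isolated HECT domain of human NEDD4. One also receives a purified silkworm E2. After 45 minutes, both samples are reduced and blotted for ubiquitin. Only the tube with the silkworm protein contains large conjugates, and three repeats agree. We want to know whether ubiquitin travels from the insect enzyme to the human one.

Write the signal, as rough bookkeeping, as B + P + C. Here B is background, P is anything caused by the E2 preparation's mere presence, and C is transfer through its cysteine.

The tube without E2 measures B. Subtracting it leaves P + C, however often we repeat. We cannot assume P is zero, because truncated HUWE1, another HECT ligase, can make chains with an unchargeable E2 variant. That evidence is narrow, so P must be measured for NEDD4.

An equal concentration of folded, unchargeable cysteine-to-alanine E2 supplies B + P. If this lane stays at background, the smear belongs to C. If it smears too, transfer remains unresolved.

C also requires an intermediate. Combine 300 nM E1, 2.5 µM E2, 20 µM ubiquitin and 5 mM ATP with magnesium for up to ten minutes at room temperature, without ligase or partners. A nonreducing gel should show an adduct about 8.5 kDa heavier, lost on reduction. Infer transfer when both tests pass.

Finally, C need not appear as a smear. For Ubc13-type E2s, run ligase reactions with and without the variant partner, counting monoubiquitination and free chains as products.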